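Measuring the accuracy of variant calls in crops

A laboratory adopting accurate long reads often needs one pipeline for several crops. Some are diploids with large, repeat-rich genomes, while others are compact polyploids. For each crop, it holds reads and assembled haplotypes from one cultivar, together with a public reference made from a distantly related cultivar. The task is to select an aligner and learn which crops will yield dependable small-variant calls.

Most analysts first choose repeat-aware Winnowmap2, mask doubtful regions and worry chiefly about the polyploids. Yet a repetitive diploid can fare much worse. Reads from DNA missing in its reference align confidently to similar repeats and create clusters of false variants. A mask controls where calls are scored, but cannot keep those reads out.

In such plants, expect minimap2 to give higher F1, although the two perform alike in humans. Support for this ranking is limited, so measure both.

Derive truth variants by aligning each haplotype with minimap2 (asm5, or asm20 for high divergence), remembering that this may favor minimap2. Retain regions that are one-to-one in every haplotype. Call with HaplotypeCaller at the true ploidy, requiring quality by depth of at least 2, or 5 for single-base indels. From precision and recall, compute F1 = 2PR/(P+R), separately for detection and dosage.

Next, simulate reads from the assembly at 10-fold and 30-fold coverage. Rerun with and without discarding reads unless most of their bases originate in retained regions. Restored precision that no longer falls with depth confirms mismapping, though recall may suffer.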